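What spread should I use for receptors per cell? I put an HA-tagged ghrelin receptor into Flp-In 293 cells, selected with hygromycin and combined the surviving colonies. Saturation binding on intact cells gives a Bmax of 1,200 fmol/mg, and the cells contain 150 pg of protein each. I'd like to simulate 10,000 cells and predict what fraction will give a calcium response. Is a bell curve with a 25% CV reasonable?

Best answer: Keep that as one scenario, but treat the shape as unknown. Hygromycin selects only for resistance. Despite the shared integration site, some receptors give pools ranging from undetectable to very bright. Your curve would then predict too many responsive cells, each with too few receptors.

Binding fixes just the mean: M = 0.602 × 1,200 × 150, or about 108,000 receptors per cell.

To get the shape, stain chilled live cells with anti-HA and run flow cytometry, setting the threshold with parental cells. Subtract background, scale the intensities to average M, and resample your 10,000 cells from them. Confirm that the mean, negative fraction and upper tail are preserved.

Until then, run your narrow case alongside mixtures with negative fractions f of 0, 0.25 and 0.5. Make the expressers lognormal, with mean M/(1 − f) and CVs from 0.35 to 1.5. Try giving negatives a few receptors too, since they might still signal. These are only stress tests, as no typical spread is established. If your conclusion changes between them, you need the stain.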